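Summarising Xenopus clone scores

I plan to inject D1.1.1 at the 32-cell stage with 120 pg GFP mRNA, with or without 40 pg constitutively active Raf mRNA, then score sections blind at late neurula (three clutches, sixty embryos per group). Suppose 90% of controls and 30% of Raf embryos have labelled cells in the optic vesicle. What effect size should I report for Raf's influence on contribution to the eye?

The score records whether an embryo has any labelled D1.1.1 descendants in the optic vesicle, so the natural effect size compares two proportions of embryos. This blastomere is normally a major source of retina, which makes 90% a credible control value.

One concern is that Raf could kill labelled cells or slow their division, leaving an empty optic vesicle without altering cell movement. Slower division is a weak explanation, because a clone half the usual size would still score positive. Cell death would have to remove the entire eye contribution in about two thirds of the embryos that would otherwise have had one. Active Raf at this stage is more likely to change cell fate and movement, and loss on that scale should show as sparse clones or shed fluorescent debris. Healthy labelled cells elsewhere in the same sections would argue against it. In any case, these alternatives concern how the contribution falls, and would not change the measured reduction.

A second concern is that Raf could distort the head until the optic vesicle is unrecognisable. This would matter if many embryos were unscorable, but injection of one cell in 32 should generally leave adequate landmarks. Any such embryos should be listed separately.

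The effect to report is a reduction of 60 percentage points, from 90% (54/60) to 30% (18/60), with a relative risk of 0.33. Approximate 95% confidence intervals are 46 to 74 points and 0.22 to 0.50, respectively, before allowing for clutch in the final analysis. Suitable wording is: “Constitutively active Raf reduced the proportion of embryos with D1.1.1 progeny in the optic vesicle from 90% to 30%.” This two-thirds reduction describes how often the clone contributes to the eye, and does not measure the number of cells contributed or establish a migration defect.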